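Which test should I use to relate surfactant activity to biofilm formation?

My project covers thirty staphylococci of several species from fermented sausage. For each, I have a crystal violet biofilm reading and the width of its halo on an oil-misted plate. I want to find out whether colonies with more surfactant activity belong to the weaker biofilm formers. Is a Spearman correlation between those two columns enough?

Spearman is fine, but halo width also reflects how far each surfactant travels. Active material can remain at the colony, probably through poor solubility, which could scramble your ranks and distort the correlation.

Add a measurement that bypasses the agar. For every isolate, suspend an unsprayed colony in 500 µL of sterile water, vortex for 10 seconds, and place 20 µL on Parafilm. Record drop width at one minute, with water and 1% SDS controls. Correlate biofilm separately with drop width, for recoverable activity, and halo width, for reach.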